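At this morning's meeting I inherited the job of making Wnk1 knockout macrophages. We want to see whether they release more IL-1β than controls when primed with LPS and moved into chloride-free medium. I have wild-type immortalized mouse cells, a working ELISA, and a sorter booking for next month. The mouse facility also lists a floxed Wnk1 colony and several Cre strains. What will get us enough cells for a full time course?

I should cancel the sort. Losing WNK1 worsens chloride and potassium loss and encourages NLRP3 to fire, so cloning our line would probably kill the very cells I want. Surviving heterozygotes would still hold NLRP3 in check. An ASC-deficient parent would make cloning practical, but it would also erase my readout.

That means growing the cells first and deleting the gene last. I will immortalize macrophages from homozygous floxed mice carrying CreERT2 and expand enough for the whole time course. After titrating 4-hydroxytamoxifen against WNK1 loss on a blot, I will treat for 48 hours, then prime and challenge without delay. Cells lacking Cre will get identical treatment. For such a big protein, my blots need a gradient gel and a cold overnight transfer. I will read LDH beside IL-1β to follow cell death.

Primary macrophages from homozygous floxed LysM-Cre animals are my fallback, as those nulls are viable. The cloning barrier is not firmly established, so I will keep one induced flask going and watch whether undeleted cells take over.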